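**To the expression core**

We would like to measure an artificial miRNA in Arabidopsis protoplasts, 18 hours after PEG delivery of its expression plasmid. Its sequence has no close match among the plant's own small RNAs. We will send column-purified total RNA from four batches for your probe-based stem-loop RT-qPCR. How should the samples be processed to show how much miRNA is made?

**Reply**

Cross-detection of native miRNAs is unlikely with so distinct a sequence.

Our concern is that you supply the instructions for a product and then detect that product by its sequence. Because both carry that sequence, leftover instructions can be counted as output.

Here, plasmid could pass through the column and make a poor construct look productive. This happens with transfected cells in some stem-loop assays, though for protoplasts it remains a suspicion.

Neither the probe nor a clean no-RT well excludes it. Most of the DNA signal requires reverse transcription, probably because the enzyme also copies DNA. We will therefore digest 5 µg RNA with 4 units of RNase-free DNase I in 20 µL, with buffer and RNase inhibitor, for an hour at 37°C. We will then add EDTA to 5 mM and heat at 75°C for 10 minutes.

Please send enough for a mock-treated aliquot as well. We will reverse transcribe both, and if DNA contributes, the normalised signal should fall after digestion.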